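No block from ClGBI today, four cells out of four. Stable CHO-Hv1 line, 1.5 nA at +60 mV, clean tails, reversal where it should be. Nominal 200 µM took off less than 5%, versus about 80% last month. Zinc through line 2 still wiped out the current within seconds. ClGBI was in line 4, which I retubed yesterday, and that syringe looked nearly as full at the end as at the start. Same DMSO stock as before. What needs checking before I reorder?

Check that line 4 actually flows. A nearly full syringe just after retubing suggests the ClGBI never reached your cells, and the zinc response only confirms delivery through line 2.

Open line 4 alone, collect its output for a minute, and compare the volume with line 2. If it is slow or dry, look first for an air lock and prime it with gentle plunger pressure. Then check for a closed stopcock, a kink, tubing seated badly in the pinch valve, or a connection to the wrong valve. Once it runs, use dye to confirm that the stream reaches the recording position and to time its arrival, then rinse well.

The quickest test on a cell is freshly diluted 200 µM ClGBI through line 2, after flushing out all the zinc. Give it a few minutes with regular test pulses, since it has to cross the membrane and acts more slowly than zinc. If you get your usual 80% block, the stock is fine, and you can record today's four cells as failed applications.

If it still fails with confirmed flow, check the dilution, look for precipitate, and verify the bath pH, which affects how readily the compound enters. Then make a new stock from powder in dry DMSO. I would reorder only if that also fails.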